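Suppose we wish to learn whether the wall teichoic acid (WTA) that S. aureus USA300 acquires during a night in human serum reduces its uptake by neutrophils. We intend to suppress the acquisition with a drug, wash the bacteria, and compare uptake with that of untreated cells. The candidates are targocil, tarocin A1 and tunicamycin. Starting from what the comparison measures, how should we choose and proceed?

Use tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout, and verify WTA directly. Let B be WTA per cell in starting broth, S in serum, and I with inhibitor. Serum adds S − B, and treatment leaves I − B, so the surviving fraction is (I − B)/(S − B). Over 16 hours, either recommended drug makes this zero, whereas 128 µg/ml targocil leaves it positive. B itself remains untested. Measure all three, and count unchanged uptake against the rise only when S exceeds B, I matches B and viability holds.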